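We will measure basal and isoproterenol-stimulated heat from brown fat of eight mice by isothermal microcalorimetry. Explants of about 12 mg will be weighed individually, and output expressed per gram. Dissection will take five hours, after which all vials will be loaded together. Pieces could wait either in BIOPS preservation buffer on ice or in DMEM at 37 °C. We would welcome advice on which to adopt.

Reviewer's comment: Unequal explant size is the usual objection, but your individual weights allow for that. I am more interested in the first option's assumption that a sample, once cooled and rewarmed, is the sample you started with. Biological functions differ in the temperatures they tolerate, so conventional handling can weaken one while the rest look normal. Routine heating of serum, for example, probably damages a carrier of the signalling protein Wnt3a: the carrier-bound form dwindles, although other forms appear to stay active.

In brown fat, the vulnerable function happens to be resting heat production. Expect ice-cold BIOPS to roughly halve it, even after 45 minutes of rewarming, for reasons that are unknown. Stimulated output survives, so you would report threefold activation where twofold is right, and might take that as proof of healthy tissue.

Please adopt the second option. Immerse each piece immediately in prewarmed high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin. Up to six hours at 37 °C causes no detectable basal loss, so cooling is unnecessary. Because the evidence is too limited to exclude a modest decline, also compare absolute basal heat per gram in your earliest pieces and in pieces cut just before loading.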